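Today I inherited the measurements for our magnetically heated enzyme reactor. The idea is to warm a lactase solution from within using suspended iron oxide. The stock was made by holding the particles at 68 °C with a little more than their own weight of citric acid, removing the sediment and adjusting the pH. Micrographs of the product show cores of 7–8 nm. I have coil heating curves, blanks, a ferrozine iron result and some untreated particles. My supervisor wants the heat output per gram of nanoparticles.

My first thought was to get the grams from ferrozine, but that acid step rules it out. Warm citric acid eats into the cores, and the resulting complexes and fragments below about 3 nm stay behind when sediment is removed. They register in the digested assay while giving almost no heat. I could easily make the particles look half as good as they are. I need the mass that is still magnetic, measured in this very stock.

First I will seal a measured volume in a magnetometer holder, freeze it at 250 K and sweep to about 5 T. After subtracting the diamagnetism of the water and holder, I will fit the straight high-field region and read its zero-field intercept, m₀. Simply taking the moment at 5 T would let paramagnetic iron back into my answer.

Next I need the cores' specific magnetization, σ. About 50 A·m²/kg is reasonable at this size. A bulk value would give too little mass and flatter the result. The concentration is then c = m₀/(σ × aliquot volume), which in SI units comes out in kg/m³, the same as mg/mL.

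For power, I will multiply the sample's heat capacity by its warming rate, corrected for the blank and heat loss. The specific loss power is P/(c × heated volume), with the mass converted to grams.

Ferrozine now becomes my check: F = 0.70c/(total iron concentration). I will also disperse the untreated particles without citrate, where F should be close to one. If it is not, I must reexamine σ and the calibrations. If the stock's F is low, I should see a positive high-field slope and a low-temperature upturn in field-cooled magnetization, although neither will cleanly separate dissolved iron from tiny particles.

My report will give σ, F, field amplitude and frequency. The answer scales with σ, so its uncertainty goes into the error bar. The next batch will need its own measurement.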